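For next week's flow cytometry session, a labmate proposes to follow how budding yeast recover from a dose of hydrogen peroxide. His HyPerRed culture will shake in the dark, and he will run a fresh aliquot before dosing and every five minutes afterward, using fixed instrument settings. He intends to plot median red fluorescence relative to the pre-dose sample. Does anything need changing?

The plan is sound. HyPerRed misleads when yeast sit under continuous blue light for minutes: the signal is briefly flat and then falls despite rising peroxide, probably through bleaching. That situation calls for dividing by a matched, normalized trace from the insensitive C199S probe.

His culture stays dark, however, and every time point uses new cells, each read once with the same brief exposure. Light-driven fading cannot accumulate across the series, so it needs no correction. He should divide each median by the pre-dose median and go ahead as proposed.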